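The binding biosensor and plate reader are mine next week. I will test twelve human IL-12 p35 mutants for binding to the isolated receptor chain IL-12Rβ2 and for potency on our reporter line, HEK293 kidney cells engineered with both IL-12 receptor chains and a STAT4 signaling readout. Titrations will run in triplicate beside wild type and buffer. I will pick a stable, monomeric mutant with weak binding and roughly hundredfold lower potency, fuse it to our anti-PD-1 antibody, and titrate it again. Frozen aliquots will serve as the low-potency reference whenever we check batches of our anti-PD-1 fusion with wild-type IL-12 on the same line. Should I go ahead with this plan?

A mutant can look weak simply because it is misfolded or aggregated, leaving less active protein in the well than we think. Selecting a stable, monomeric candidate guards against that. The p35 subunit signals as a heterodimer with p40, and the isolated IL-12Rβ2 measurement leaves out the contribution of p40 binding to IL-12Rβ1. Affinity and potency therefore need not fall in proportion, but we measure potency directly on cells carrying both chains, so our choice does not rest on that assumption.

Fusion then brings along an antibody that binds PD-1. On a PD-1-positive T cell, tethering would raise the local cytokine concentration and could restore much of the lost potency, erasing the gap we want in a reference. That requires PD-1 on the cell surface, however. HEK293 cells do not normally express it, and ours were engineered with the receptor chains and reporter. With nothing to tether them, both fusions should act through their cytokine portions, and the mutant should stay weak. The batch check will accordingly report IL-12 activity, which is the activity this reference is meant to benchmark.

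Attachment could still shift potency through steric hindrance, or through avidity if each antibody carries two cytokines. The second titration captures either effect in the very molecule we will store. We also do not need exactly a hundredfold difference, since even thirtyfold separates the curves by about one and a half log units, far beyond ordinary triplicate scatter.

Finally, storage and cell passage could move the response over time. Frozen aliquots avoid repeated thawing, and running the reference on the same line whenever we check a batch exposes both proteins to the same changes in cell sensitivity. Ordinary drift is very unlikely to close so wide a gap.

Yes, we should go ahead as planned next week. Provided one of the twelve meets the selection criteria, I am confident its fusion will suit this purpose.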